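A marker is called specific when nobody has yet found it elsewhere, and that depends on where people have looked. Mouse geneticists use the line Aldh1l1-CreERT2 to remove genes from astrocytes in the brain. It also reaches the Schwann cells around tongue nerves, so an effect arising there can be blamed on the wrong cells.

Another line, Ucp1-CreERT2, is highly selective for brown fat. Even so, it acts in a few cells of the tissue that makes cerebrospinal fluid, a site that ordinary organ checks skip. Each tool's reputation is narrower than its reach.

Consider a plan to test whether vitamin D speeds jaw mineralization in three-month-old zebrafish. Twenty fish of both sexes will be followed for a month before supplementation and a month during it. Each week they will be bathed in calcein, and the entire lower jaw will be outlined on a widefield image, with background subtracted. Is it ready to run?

Here a dye's reputation stands in for identifying what it labels, and any unlisted target will be counted with the intended one. Calcein is the genetic tool, bone is its advertised target, and the counterpart of those tongue nerves is a patchwork of skin spikes called breeding tubercles. They add signal, and could fake a vitamin response or bury one.

The plan needs revising, because calcein stains the spikes' dead keratinized caps. Unlike a gene deletion, this mark comes and goes: shedding erases it within a day, and it returns after 7–14 days. A baseline month therefore cannot cancel it. The researchers should take confocal stacks at fixed settings, set the skin–bone boundary afresh in each, and discard the epidermis before measuring the dentary beneath.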